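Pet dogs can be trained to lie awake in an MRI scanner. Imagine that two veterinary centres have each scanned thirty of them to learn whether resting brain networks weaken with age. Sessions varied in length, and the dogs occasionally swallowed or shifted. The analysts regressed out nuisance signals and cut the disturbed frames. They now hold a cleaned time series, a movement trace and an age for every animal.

Picture one dog that lies still throughout and another that lies equally still between violent sneezes. After scrubbing, their mean displacements match, yet the second has less data and may have noisier or biased connectivity. A check against mean motion alone can miss this, so we must test data loss as well.

First, record three numbers per dog: mean displacement over retained frames, number of scrubbed frames and proportion retained. Human scrubbing often starts at 0.5 mm or a global signal change of three standard deviations, but check that these suit canine heads.

Second, choose 1,000 random grey matter voxels, the same in every dog, and compute their pairwise connectivity. Correlate each connection with each measure across dogs. This is QC-FC analysis. Keep the centres separate, since site differences can confound it.

Third, repeatedly shuffle each measure among dogs and recompute the correlations. Overlap is the area under the lower of the observed and shuffled density curves. We want over 95% for all three measures.

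Fourth, if any fails, reconsider denoising and inspect each animal. Its connectivity distribution should peak near zero, with a slightly positive mean. Exclude corrupted images, unfixable normalisation failures and extreme outliers. Using the sample's quartiles and interquartile range, extreme means motion above Q3 + 3 × IQR or proportion retained below Q1 − 3 × IQR. Judge loss by proportion, because counts penalise longer sessions.

Fifth, rerun all three checks. If a failure persists, consider dropping the dogs with the lowest retained proportion one by one, stopping when everything passes. If that takes many dogs, change the denoising instead.

Finally, settle all this before testing age, and report overlaps before and after exclusions. The cutoff is a convention with limited support from human scans, so examine your own curves too. Passing suggests little widespread linear dependence on these measures, without clearing every connection.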